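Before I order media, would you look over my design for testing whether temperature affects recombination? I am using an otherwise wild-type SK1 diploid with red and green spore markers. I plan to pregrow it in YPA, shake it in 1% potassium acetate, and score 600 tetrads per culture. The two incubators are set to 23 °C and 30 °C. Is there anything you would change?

Your design is fine. Liquid sporulation can collapse near a strain's upper temperature limit, around 37 °C for SK1, and that is when acetate plates are worth switching to. Your warmer condition is 30 °C, a routine temperature at which SK1 sporulates efficiently in flasks, so go ahead.

Start at least three independent colonies and pregrow them as planned. Wash the cells, suspend them in the acetate, and split each culture between the two incubators. Use roomy flasks with matching volumes, cell densities and shaking speeds. Look at samples daily and harvest once the proportion of asci levels off, allowing longer for the cooler cultures.

For each flask, take duplicate counts of at least 200 cells and work out the fraction that are four-spored asci. Divide 600 by that fraction to estimate the number of cells to image. Keep the asci intact, and make sure red and green each segregate 2:2 so that signal loss is not scored as crossing over. About 24 dissected tetrads per temperature will provide a viability check.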